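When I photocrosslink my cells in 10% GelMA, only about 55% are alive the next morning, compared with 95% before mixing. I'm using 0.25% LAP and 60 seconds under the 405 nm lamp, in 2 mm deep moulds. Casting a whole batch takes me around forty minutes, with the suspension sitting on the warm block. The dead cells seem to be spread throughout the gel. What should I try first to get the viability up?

Shorten the wait first. Forty minutes in warm GelMA and LAP is my main suspect, so keep the cells in medium and mix small aliquots just before casting, each within five to ten minutes.

To check, stain your first and last gels, plus leftover unexposed suspension.

- If the last gel and leftovers are worse, it's the wait. Confirm the block really holds 37 °C.
- If only the gels are poor, suspect radical damage. Measure the lamp, aim for about 10 mW/cm², and try 30 seconds or 0.1% LAP, checking they still set.
- If even freshly mixed cells die, check the GelMA's pH and osmolarity, then try another well dialysed batch.

If viability only drops overnight, try 7% GelMA in 1 mm moulds. Get every gel into medium promptly to wash out leftover LAP.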